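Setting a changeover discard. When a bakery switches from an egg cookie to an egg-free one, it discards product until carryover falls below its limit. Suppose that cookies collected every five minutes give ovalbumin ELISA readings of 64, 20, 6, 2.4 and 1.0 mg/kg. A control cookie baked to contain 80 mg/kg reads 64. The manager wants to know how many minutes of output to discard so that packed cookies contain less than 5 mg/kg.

The control matches the start of the washout, but the decision lies in its tail. Recovery of baked egg can slide from around 80% to around 40% at trace levels, however precise the readings. Thus 2.4 could mean 6 mg/kg rather than 3, and packing would start too early. Because this decline is not established for every kit and recipe, bake references containing 0, 2.5, 5, 10 and 25 mg/kg of finished cookie. Convert the tail by interpolation, and discard until readings stay below an independent 5 mg/kg reference by more than the measurement uncertainty.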